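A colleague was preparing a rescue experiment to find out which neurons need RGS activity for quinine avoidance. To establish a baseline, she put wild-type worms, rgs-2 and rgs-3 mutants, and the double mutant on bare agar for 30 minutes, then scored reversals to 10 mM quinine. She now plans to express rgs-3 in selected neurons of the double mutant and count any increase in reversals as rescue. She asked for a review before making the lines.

The rescue criterion is premature. Single mutants turn from apparently defective to hypersensitive by about 30 minutes off food, whereas the double takes 45 to 60. Her baseline probably catches it before that switch. Later, and with dilute quinine, restoring wild-type behavior would mean fewer reversals. Restoring only rgs-3 should also leave an rgs-2 phenotype, so successful rescue may appear as an earlier switch.

She should first test separate animals of every genotype at 10, 30, 45 and 60 minutes, always beside wild type, whose avoidance declines too. Each time needs buffer, 1 mM and 10 mM quinine, with at least 40 animals per condition over three days, scored for reversal within four seconds. She should plot mutant minus time-matched wild-type fractions, test the genotype-by-time interaction, and extend any rising curve.

The transgenic lines should then go through the same series, with rescue defined as a shift toward the rgs-2 curve. Because evidence for these timings is thin, she should confirm any routine scoring times on fresh worms.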